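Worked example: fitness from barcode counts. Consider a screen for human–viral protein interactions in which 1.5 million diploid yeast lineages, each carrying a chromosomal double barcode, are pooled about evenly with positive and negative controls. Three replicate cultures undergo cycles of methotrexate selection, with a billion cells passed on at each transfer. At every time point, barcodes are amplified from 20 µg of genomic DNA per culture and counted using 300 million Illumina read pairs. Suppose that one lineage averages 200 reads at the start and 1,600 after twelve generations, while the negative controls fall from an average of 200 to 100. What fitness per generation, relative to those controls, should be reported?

Report a fitness advantage of about 0.23 per generation on the natural-log scale, equivalent to a 1.26-fold gain on the negative controls each generation.

The lineage starts at 200/200 = 1 relative to the controls and ends at 1,600/100 = 16. Its fitness is therefore ln(16)/12 = 0.23, or one extra doubling every three generations. Taking this ratio cancels both sequencing depth and the rising mean fitness of the pool, which explains the controls' decline.

With so many lineages, could chance sampling produce the change? Each transfer carries roughly 670 cells per average lineage, and 20 µg of DNA contains roughly 750 million diploid genomes, or 500 per lineage. The smallest sample for this lineage is thus its 200 starting reads, with a counting error of about 7%. Even a combined error of 15% in the ratio would move the estimate by only about 0.01 per generation, before averaging the three cultures. That is small beside a sixteenfold enrichment, so 0.23 per generation stands.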